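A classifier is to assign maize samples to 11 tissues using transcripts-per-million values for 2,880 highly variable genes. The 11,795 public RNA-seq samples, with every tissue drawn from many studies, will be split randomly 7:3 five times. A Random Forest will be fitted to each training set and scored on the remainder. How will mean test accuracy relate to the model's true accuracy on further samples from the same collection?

Let's draw the collection as one large pool. Each split gives us about 8,260 training samples and 3,540 test samples. Our target is accuracy on further samples from that same pool, and a random test set is a fair stand-in for those.

Could the size and structure of the data produce a high score without any link between expression and tissue? A forest can memorise training labels, but with no link it would do no better on held-out samples than roughly the share of the commonest tissue. Correlations among genes cannot supply missing label information. Study signatures could supply some, because related samples often share a tissue and fall on both sides of a split. However, every tissue comes from many studies, and tissues differ strongly in expression. More importantly, further samples from this collection have those same relationships to the training set, so any benefit applies to our target too. We would need to hold out whole studies only to estimate performance on unfamiliar ones.

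Next we can ask whether preprocessing leaks anything. Transcripts per million are calculated within each sample. The variable genes may have been chosen from all samples, but that selection uses no labels, and with thousands of profiles the list would hardly change if we excluded the test set. Any bias should be negligible.

So we expect mean test accuracy to be a close, essentially unbiased estimate of true accuracy on further samples from this collection. If accuracy is around 95%, for example, the standard error for one split is roughly 0.4 percentage points. Averaging five splits helps somewhat, though their overlap limits the gain. If we finally refit on all 11,795 samples, that model will probably do slightly better than our estimate because it has more training data.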